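What does it mean to call a mouse line specific? Take a GFAP-CreER line, used to delete genes in glia. It also acts in rare cells lining skin vessels, and with certain deletions those cells form cancers. Stain only for the cell types you expect, and you'll overlook them. "Specific" extends only as far as the search did.

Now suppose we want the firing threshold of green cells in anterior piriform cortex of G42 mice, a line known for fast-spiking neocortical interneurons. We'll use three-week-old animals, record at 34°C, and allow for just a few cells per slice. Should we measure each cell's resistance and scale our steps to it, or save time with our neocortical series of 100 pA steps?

Borrowing the series means borrowing an identity, and in new territory a transgene may mark new cells. Piriform is our skin, with one difference: here the unexpected cells are typical of the label. A step suited to neocortex could jump straight past their threshold, and we'd overestimate the current they need.

You couldn't deduce the numbers, so I'll give them to you. These sparse cells are a different, adapting type, near 450 MΩ, and start firing at around 70 pA. So measure first. Use 5–10 pA steps for passive properties and about 10 pA near threshold. And if you want typical fast-spiking parvalbumin cells in piriform, record from PV-Cre mice.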